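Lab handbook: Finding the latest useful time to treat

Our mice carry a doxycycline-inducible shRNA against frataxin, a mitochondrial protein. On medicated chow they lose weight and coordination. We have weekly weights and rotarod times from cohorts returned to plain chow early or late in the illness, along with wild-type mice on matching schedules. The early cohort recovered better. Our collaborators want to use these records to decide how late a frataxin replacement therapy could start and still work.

A treatment window depends on knowing that frataxin caused the recovery, which these records cannot show. Doxycycline inhibits mitochondrial translation, so plain chow both releases the knockdown and removes a stress that may harm only deficient mice. Wild-type controls lack that vulnerability, and either explanation predicts a genotype × withdrawal interaction. Establish the window by restoring the protein while the drug continues.

1. Recode the frataxin cDNA to escape the shRNA, and package it in an AAV that reaches the affected cells. Expression then requires no change of diet.
2. Pilot several doses, aiming for near-normal levels in target tissues. Check the heart, because an intravenous dose sufficient for the brain can overload it fatally.
3. At each candidate starting time, randomize impaired mice, balanced for performance, to restoring or empty vector. **Keep doxycycline unchanged in both arms.** This is the primary comparison, because drug exposure is matched.
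4. Add a withdrawal arm for comparison, medicated mice without knockdown for general drug effects, and uninduced transgenic mice as a healthy reference. Give some healthy mice the vector to reveal toxicity.
5. Follow weight and rotarod performance for about twelve weeks. Measure frataxin in nervous tissue, heart and muscle at baseline, in early recovery and at the end, since its return can be slow and uneven. Include a downstream marker and neuron counts.
6. Base the window on the starting times at which the vector helps. Improvement only after withdrawal, especially before frataxin returns, suggests drug relief.
7. Before declaring any time too late, check delivery, overexpression and prior neuron loss, since each can prevent rescue.

Evidence for this drug sensitivity is thin, and results differ among labs. Check it by giving doxycycline to mice made frataxin-deficient another way.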